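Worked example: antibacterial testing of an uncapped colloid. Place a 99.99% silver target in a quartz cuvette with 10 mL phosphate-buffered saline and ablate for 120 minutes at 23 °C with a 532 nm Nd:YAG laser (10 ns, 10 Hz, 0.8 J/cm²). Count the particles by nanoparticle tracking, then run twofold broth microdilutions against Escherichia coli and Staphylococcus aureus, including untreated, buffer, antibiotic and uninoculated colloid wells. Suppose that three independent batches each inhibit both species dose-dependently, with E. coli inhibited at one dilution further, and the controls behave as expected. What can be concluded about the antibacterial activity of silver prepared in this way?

Laser ablation ejects material from the target, which condenses into particles in the liquid without any reducing agent or capping ligand. These particles release silver ions that damage bacterial membranes and thiol-containing proteins. Other elements in the target would be released too, but at 99.99% purity they total only one part in ten thousand. Even at a generous 100 µg/mL of silver, that is roughly 10 ng/mL of all impurities combined, far too little for likely contaminants such as copper or lead to inhibit growth in broth.

The buffer wells exclude an effect of the saline, the uninoculated colloid wells account for the particles' own turbidity, and three batches show that the preparation is reproducible.

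Silver prepared in this way therefore inhibits the growth of both E. coli and S. aureus in a dose-dependent manner. The lowest concentration preventing visible growth is the minimum inhibitory concentration, reported here in particles per millilitre. It is about twofold lower for the E. coli strain, a small difference equal to the assay's resolution.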